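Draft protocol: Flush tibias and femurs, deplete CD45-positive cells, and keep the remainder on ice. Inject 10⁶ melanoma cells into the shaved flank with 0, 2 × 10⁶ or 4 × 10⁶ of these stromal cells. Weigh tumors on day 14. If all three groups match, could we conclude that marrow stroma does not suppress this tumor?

Comments: Both treatment doses sit at the upper end of the scale. Failure there rules out smaller doses only if adding more never weakens the effect, which cannot be assumed. Your ratios are 2 and 4, so matching weights could lead you to reject active cells, and would justify a statement about those ratios alone.

Fresh stroma can inhibit growth at one cell per ten tumor cells, while doing little at equal numbers and nothing detectable at double. The mechanism is unknown and other labs' findings are inconsistent, so check as follows.

1. Keep 10⁶ melanoma cells per mouse.
2. Use stromal ratios of 0, 0.1, 1 and 2, with about twelve mice each.
3. Take 0.1 versus 0 as the principal comparison.
4. Repeat any suppression independently, and report any null with the doses tested.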